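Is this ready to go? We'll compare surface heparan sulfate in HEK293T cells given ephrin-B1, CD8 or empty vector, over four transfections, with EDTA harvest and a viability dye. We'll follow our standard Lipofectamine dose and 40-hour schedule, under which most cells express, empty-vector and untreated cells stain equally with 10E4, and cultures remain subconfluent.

Dead cells take up antibody nonspecifically, but your dye will let you exclude them.

I also considered whether the procedure itself shifts your baseline, since preventing a fall can pass for causing a rise. That is the difficulty with polyethylenimine, which depletes surface heparan sulfate. Ephrin-B1 probably offsets the depletion, and so looks higher than controls given the same dose.

This illusion requires controls that have lost signal. At your dose and harvest time, empty-vector cells match untreated ones, so there is no deficit for ephrin-B1 to make up.

Run it as written. Divide the background-subtracted median for ephrin-B1 by that for empty vector, and read a reproducible rise that CD8 doesn't share as support for increased resting heparan sulfate.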